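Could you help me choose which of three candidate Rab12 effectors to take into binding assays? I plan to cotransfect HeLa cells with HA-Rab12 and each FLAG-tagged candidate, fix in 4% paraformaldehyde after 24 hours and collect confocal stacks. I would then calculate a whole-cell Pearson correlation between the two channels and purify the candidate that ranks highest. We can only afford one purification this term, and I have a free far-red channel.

Change the sample preparation before you rank anything. Overexpressed HA-Rab12 fills directly fixed HeLa cells with diffuse signal, so a soluble candidate can correlate well just by occupying the same space. When the cytosol is released before fixation, Rab12 shows a Golgi pattern, probably because its soluble excess no longer obscures a membrane-bound population. The result varies from lab to lab, so put a Golgi marker in your far-red channel and verify it.

1. Seed matched coverslips for every pairing and for Rab12 alone. Add untransfected cells and cells expressing soluble GFP.
2. At 24 hours, fix one set directly. This records total expression, including protein that would wash away.
3. Rinse the others twice, still alive, in 1× buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate).
4. Cover them with 1× buffer containing 40 µg/mL digitonin and hold them on ice for 5 minutes. Doing this ahead of the paraformaldehyde is essential, as crosslinked cytosol cannot leave.
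5. Give one 1× wash, 5 minutes in 5× buffer and a final 1× wash. The 5× soak is a matter of choice, so carry a duplicate through 1× washes alone.
6. Fix, and stain for HA, FLAG and the marker.
7. Confirm that GFP has gone and that the remaining HA exceeds untransfected background and follows the marker. Look for the same distribution in low expressers from the directly fixed set. If it is absent, displaced or confined to extracted cells, use live imaging or endogenous staining before making claims about intact cells.
8. Calculate correlations cell by cell, keeping the two preparations separate.

A candidate that washes out can still be a transient partner, and sharing an organelle does not establish binding. Once the controls pass, spend your purification on the candidate that most consistently tracks the retained Rab12.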